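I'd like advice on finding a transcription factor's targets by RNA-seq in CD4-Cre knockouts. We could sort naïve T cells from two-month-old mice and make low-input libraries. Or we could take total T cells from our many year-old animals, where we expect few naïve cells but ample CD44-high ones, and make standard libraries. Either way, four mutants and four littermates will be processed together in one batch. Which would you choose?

Most people would ask about batch effects, but processing everything together takes care of those. What separates your options is how long the cells have had to compete before you sample them. If a modification is slightly incomplete and makes cells less fit, time works in favour of the unmodified ones, until the sample no longer matches its label.

CD4-Cre typically leaves under 1% of newly made T cells undeleted. As mutant cells dwindle, those few can expand and become CD44-high, so the abundant cells in your old mice may still have the factor. Real targets would then look unchanged, while genes reflecting the shift from naïve to memory phenotype would top your list. You might even decide that the factor suppresses memory formation.

Take the young naïve cells, but don't treat youth as proof of deletion. Escapees can dominate CD44-high CD4 and CD8 subsets in young mice too, even at normal frequencies. Before making libraries, sort naïve, CD62L−CD44+ and CD62L+CD44+ cells of each lineage at both ages, and check their DNA by PCR for the floxed and deleted alleles. Sequence a subset with confirmed deletion against the same subset from littermates. If the old CD44-high cells prove undeleted, they tell you that mutants were lost or outcompeted, and offer no evidence that losing your factor makes memory cells.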